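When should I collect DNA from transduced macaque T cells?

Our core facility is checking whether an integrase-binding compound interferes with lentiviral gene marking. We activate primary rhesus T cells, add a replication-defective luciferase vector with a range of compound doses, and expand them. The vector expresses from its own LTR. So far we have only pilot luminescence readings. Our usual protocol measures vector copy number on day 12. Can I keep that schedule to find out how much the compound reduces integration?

Move your main harvest to about day 3. By day 12, copy number reflects both integration and which cells have multiplied since. In dividing human primary T cells, those expressing even a single-round HIV reporter appear to be outgrown, while silent proviruses persist. If your compound also silences the vector, controls could lose copies while treated cultures keep theirs. That can hide or reverse real inhibition, even with an integration-specific assay and normal cell counts.

This explanation is inferred from few human donors, so use the following steps to check whether it applies to your macaque cells.

1. Set up vehicle, your dose series and a raltegravir series at matched multiples of each drug's IC50. Raltegravir shows the effect of reduced integration alone, although high doses can also leave quiet, stable proviruses.
2. Remove part of each culture around day 3. Run nested Alu-LTR qPCR and normalize to a single-copy gene, validating both assays on rhesus DNA. Ordinary vector qPCR would include unintegrated forms.
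3. Measure luciferase per unit of protein in that same harvest.
4. Keep the remaining cells growing and repeat the Alu-LTR assay around day 7.
5. Let I(d,t) be integrated copies per cell at dose d and day t. Fit your inhibition curve to I(d,3)/I(0,3). Divide vehicle-normalized day 3 luciferase by this ratio to estimate relative expression per provirus.
6. Calculate retention as R(d) = I(d,7)/I(d,3). Then R(d)/R(0) is the factor by which day 7 overstates residual integration.

If that factor climbs with dose, your late copy numbers describe persisting vector. A changed integration site preference could affect Alu-LTR detection, but this should largely cancel within each retention ratio. Add days 2 and 4 if you need precision, since day 3 is not proven free of selection. You can keep your usual schedule if retention through day 12 proves similar across doses.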